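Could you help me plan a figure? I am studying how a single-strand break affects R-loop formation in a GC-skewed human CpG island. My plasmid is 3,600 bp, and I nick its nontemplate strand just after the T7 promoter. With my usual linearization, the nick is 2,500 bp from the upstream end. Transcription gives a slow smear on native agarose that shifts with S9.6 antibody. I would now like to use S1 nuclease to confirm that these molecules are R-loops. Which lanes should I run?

The standard figure shows S1 sensitivity disappearing after RNase H, but it assumes that the DNA closes up again, and yours may not. A strand displaced from a nick often peels away and pairs with itself, apparently as hairpins. Digesting the RNA then uncovers roughly 100–200 nucleotides of template, where S1 can sever the molecule. Plan for more breakage after RNase H.

Begin by predicting DNA folding for the nontemplate strand downstream of your nick. Stronger folding tends to go with more forks, although there is no established threshold.

Check that nicking is nearly complete before you linearize. Your present restriction site is suitable because the two arms will separate well.

Prepare four samples: nicked and transcribed, nicked only, transcribed only, and neither. Split each among no enzyme, RNase H, S1, and both. Use an S1 dose that scarcely cuts the nicked-only sample, since cleavage opposite a bare nick would mimic your upstream band.

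Above all, add the two enzymes at the same time, so that brief gaps are caught. If you want a pretreatment series, vary the delay before S1 and run it beside the simultaneous digest.

Your products should be a sharp band at the nick distance, 2,500 bp, and a smear at 3,600 − 2,500 − h, where h is hybrid length. That puts the smear near 900–1,000 bp on your native gel. Expect both to be prominent only in the nicked, transcribed double digest, with plenty of full-length DNA remaining. S1 alone should mainly remove your slow smear, and unnicked DNA should break very little.

Don't blame surviving structure on bad RNase H. Test whether the S9.6 supershift is gone. Bisulfite cannot settle whether the duplex has re-formed, as footprints can vanish while structures remain. If you can get atomic force images, look for forks or blobs persisting only on nicked DNA.

Support for this is qualitative, from one region and simultaneous digests, so let your controls decide and make no claim about forks in cells.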